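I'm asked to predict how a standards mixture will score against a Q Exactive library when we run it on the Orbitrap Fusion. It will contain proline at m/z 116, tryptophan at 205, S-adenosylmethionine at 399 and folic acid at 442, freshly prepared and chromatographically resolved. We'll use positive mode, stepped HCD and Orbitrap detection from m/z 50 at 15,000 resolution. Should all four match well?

Mixed spectra from co-isolation are the obvious fear, but these compounds elute separately. Their spread in size interests me more, because they all share one lower scan limit. The bigger the molecule, the wider the span that must reach the detector together, and the far end of a wide span may arrive depleted.

The library's instrument copes with a start of 50. A Fusion, however, can lose much of the signal above about five times the first mass, probably in transmission. So I expect proline and tryptophan to match, while the other two may score worse. The 298 fragment of S-adenosylmethionine, the 295 of folic acid and both surviving precursors all lie beyond 250. Spectra short of those ions would look overfragmented, and I could waste a day lowering the energy.

I can't promise that outcome, because other labs' experience is mixed. To find out, I'll acquire the mixture from 50, 70, 85 and 100 with the same energies and fill settings, and plot those ions' absolute intensities. Recovery at higher starts would implicate the scan range. I'll also inspect the two heavy compounds head-to-tail against their references, over the shared range. If the loss appears, our general method should start near 85, or a little higher if I need folic acid's precursor, and proline's 70 should come from a separate scan starting at 50.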